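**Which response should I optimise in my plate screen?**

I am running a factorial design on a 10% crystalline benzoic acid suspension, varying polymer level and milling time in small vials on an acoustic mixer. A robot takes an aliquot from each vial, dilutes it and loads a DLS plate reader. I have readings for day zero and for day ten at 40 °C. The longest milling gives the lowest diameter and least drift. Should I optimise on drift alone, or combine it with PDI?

**Best answer**

Make your first response the presence or absence of needles under a microscope. Benzoic acid dissolves appreciably in water, and finer particles are more soluble, so long milling and warmth can encourage large crystals. These can settle below the robot's tip while the remaining nanoparticles give excellent drift and PDI.

Remake the vials, redisperse them and view undiluted drops at 200× and 500×. Photograph the same number of fields each time, and do not let the drops dry. Score needles longer than 2 µm. Log fresh positives as initial failures and omit them from the storage analysis. Keep the rest sealed for ten days at room temperature and 40 °C, then rescore. Give the robot diluent saturated with benzoic acid and filtered at 0.1 µm.

Optimise only among needle-free recipes, and confirm with independent preparations in your final vehicle. With enough of both outcomes, fit ln[p/(1−p)] = a + bd per condition, where p is needle probability and d is initial diameter. Report the midpoint, −a/b, with its uncertainty. Evidence that such thresholds transfer between compounds is thin, so find your own.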